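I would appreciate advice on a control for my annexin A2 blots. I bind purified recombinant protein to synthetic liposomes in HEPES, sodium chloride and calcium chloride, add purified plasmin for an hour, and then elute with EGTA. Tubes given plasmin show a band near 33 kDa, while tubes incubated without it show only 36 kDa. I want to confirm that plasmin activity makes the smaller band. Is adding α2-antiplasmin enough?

Yes, that is the right control. A 33 kDa band becomes ambiguous when annexin A2 comes from cells cultured in serum. There, a chymotrypsin-like activity, probably from the serum, can make a fragment almost the same size as plasmin's, and keeping the protein intact can require chymostatin together with α2-antiplasmin. Your tubes contain purified components in a defined buffer, with no serum or cells to supply that activity, and the protein stays whole until you add plasmin. You have no reason to add chymostatin.

Preincubate the plasmin with a molar excess of active α2-antiplasmin, then add it to the liposome-bound protein. Alongside, run plasmin alone and a tube without enzyme, keeping time and temperature identical. Elute with EGTA as before, and stop all samples promptly by heating in SDS sample buffer. Blot equal volumes with a C-terminal antibody on a gel that separates 33 from 36 kDa.

If the inhibitor prevents the lower band and preserves the upper one, you can attribute the cleavage to plasmin.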